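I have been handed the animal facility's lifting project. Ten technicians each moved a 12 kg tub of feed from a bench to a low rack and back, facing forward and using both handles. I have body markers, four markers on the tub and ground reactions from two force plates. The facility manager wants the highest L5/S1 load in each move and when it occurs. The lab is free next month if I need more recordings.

My first thought is to give each hand F = −(m/2)(a − g), using the tub's mass, its acceleration and the gravity vector. But bench and rack share the weight during transfers, just when spinal load tends to peak. My peaks could be up to about 25% too high, early at pickup and late at placement.

Since peaks are the whole question, I should book the lab and fit six-axis load cells to the handles. I'll record ground reactions simultaneously, transform the handle forces, moments and application points into laboratory coordinates using the tub markers, and apply them throughout, leaving out the tub's mass.

For the existing recordings, I'll find pickup and placement from tub height, quarter each phase and keep early and late peaks separate and provisional. The vertical pelvis residual, the model's artificial balancing force, should have peak and root-mean-square values below 5% of the corresponding net external force values. The peak matters most, because averaging hides spikes.

Other labs report mixed results, so I'll process the new recordings both ways and check.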